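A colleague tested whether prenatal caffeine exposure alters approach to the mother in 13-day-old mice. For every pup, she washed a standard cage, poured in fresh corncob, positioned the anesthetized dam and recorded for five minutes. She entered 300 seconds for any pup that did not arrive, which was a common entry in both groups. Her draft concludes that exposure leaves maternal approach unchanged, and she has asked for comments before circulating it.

Mouse pups of this age often freeze on wholly clean bedding, even with their mother in the cage. The many 300-second entries may therefore reflect an unfamiliar floor, and a ceiling shared by both groups could conceal a caffeine effect. The conclusion is not yet supported.

She should score the existing videos for immobility, then repeat with new 13-day-old litters on a familiar floor. Each pup should get 30 cc of its own cage's soiled bedding mixed evenly into 100 cc of clean corncob. Collection site and days since cage change should match across litters. Between pups, she should clean and dry the cage and renew the mixture.

The recipe has not been optimized, so she should first verify that most untreated pups from several litters reach the dam. If they remain still, the bedding needs attention before the time limit does.

Finally, nonarrivals should be censored at 300 seconds, since those pups might have approached later. The revised analysis should account for litter and present immobility alongside latency.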